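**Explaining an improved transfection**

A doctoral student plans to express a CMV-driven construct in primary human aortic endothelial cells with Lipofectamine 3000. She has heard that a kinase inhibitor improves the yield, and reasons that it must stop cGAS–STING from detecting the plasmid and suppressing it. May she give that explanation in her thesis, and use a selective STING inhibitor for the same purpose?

She may offer it only as a hypothesis. MRT67307 does raise transgene protein four- to fivefold in these cells when maintained after transfection, whereas exposure only before or during transfection is ineffective. Although it inhibits TBK1/IKKε, it could be helping through another target, such as autophagy, so a STING inhibitor cannot be assumed to work.

She should describe the mechanism as unresolved and use MRT67307 itself, adding 5 µM just before the complexes, renewing it after the 4-hour rinse, removing it at about 24 hours and assaying at 48.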